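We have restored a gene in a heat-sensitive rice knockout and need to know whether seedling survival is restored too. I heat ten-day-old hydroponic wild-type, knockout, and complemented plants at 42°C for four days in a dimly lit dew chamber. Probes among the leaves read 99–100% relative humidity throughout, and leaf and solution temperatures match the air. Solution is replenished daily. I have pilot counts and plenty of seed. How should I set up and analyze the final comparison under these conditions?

A standard survival comparison will answer this. Multiday heat assays become harder to interpret when the air is unsaturated, because shoots can dry out even with submerged roots and survival then partly reflects water retention. Your air is essentially saturated and your leaves are at air temperature, which leaves a vapor pressure deficit below about 0.1 kPa. There is almost nothing to drive drying, so go ahead with your present settings.

1. Use the pilot to confirm the duration. You need wild type and knockout to be clearly separated. If nearly everything died, try three days, and if nearly everything lived, extend the exposure. Fix the duration before the final runs.

2. Raise all three genotypes together from comparable seed lots. Include more than one independent complemented line if you have them, and keep unheated plants of each genotype to confirm normal viability.

3. Run three independent experiments with about 50 seedlings per group. Spread each genotype across trays, randomize positions, and continue replenishing solution and logging conditions.

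4. Return all plants to the same normal growth conditions for about ten days. Define survival beforehand, for example as new green leaf growth, and have someone score the plants without knowing their genotypes.

5. Plot the surviving proportion for each genotype in each experiment. Fit a binomial model with genotype as the predictor and experiment as a block, allowing for variation among trays.

6. Estimate the complemented line's difference from both the knockout and the wild type, with confidence intervals. Clear improvement over the knockout supports rescue. Claim full rescue only if the comparison with wild type is precise enough to exclude a meaningful shortfall.

Report temperature, humidity, light, and duration with the result. If survival is restored, you can conclude that the gene contributes to surviving this heat treatment.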